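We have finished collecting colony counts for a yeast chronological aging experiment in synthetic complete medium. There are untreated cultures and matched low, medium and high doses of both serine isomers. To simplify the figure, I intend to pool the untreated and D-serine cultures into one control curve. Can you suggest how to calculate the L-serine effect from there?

A pooled curve could inflate your baseline, shrink the L-serine effect and conceal a second active compound. D-serine can lengthen survival at 10–30 mM, though less than L-serine, while showing no benefit at 5 mM. Its inability to replace L-serine, and unchanged pH at 10 mM, do not make it inert.

Keep every group separate. Dose by dose, subtract untreated mean lifespan from each isomer's mean, then calculate L minus D for the stereospecific portion. Attach confidence intervals. The pattern is established for only one strain and medium, and these comparisons will check yours.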